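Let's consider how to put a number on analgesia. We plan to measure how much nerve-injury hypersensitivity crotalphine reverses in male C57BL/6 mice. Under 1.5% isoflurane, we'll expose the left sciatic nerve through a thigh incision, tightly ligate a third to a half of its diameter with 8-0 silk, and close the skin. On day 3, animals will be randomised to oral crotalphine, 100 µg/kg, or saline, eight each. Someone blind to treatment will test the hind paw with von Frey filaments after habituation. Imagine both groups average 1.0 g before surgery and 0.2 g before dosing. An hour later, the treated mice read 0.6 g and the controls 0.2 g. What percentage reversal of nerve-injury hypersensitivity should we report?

We start with the distance the drug has to cover. Threshold fell from 1.0 to 0.2 g, a loss of 0.8 g. Treated mice regained 0.4 g while controls regained nothing, so handling, retesting and spontaneous recovery don't explain the rise.

Now, does all of that 0.8 g belong to the nerve injury? On day 3 the wound is still healing, and we have no sham group. If exposure alone lowered the threshold to 0.9 g, using that as our recovery target would give 0.4/0.7, or 57%. Shams would have to fall to 0.6 g for our treated mice to look fully recovered. But we cut the thigh and test the paw, well away from the wound, and careful exposure usually changes paw threshold much less than tight ligation does. A modest surgical contribution is plausible, but it is unlikely to overturn a reading of partial reversal. Inflammation at the ligature itself is part of the injury we meant to produce.

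We should also consider the scale, because von Frey filaments are spaced roughly logarithmically. Taking logs of these means gives log(3)/log(5), roughly 68%, although a proper calculation would use each animal's values. That describes the same recovery by another convention, so we just need to say which one we used.

So we write 100 × (0.6 − 0.2)/(1.0 − 0.2) and report 50% reversal of mechanical hypersensitivity, against 0% with saline, calculated in grams relative to the presurgical baseline. We specify that this was one hour after oral crotalphine at 100 µg/kg, on day 3 after partial sciatic ligation, which is the early phase of the model.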